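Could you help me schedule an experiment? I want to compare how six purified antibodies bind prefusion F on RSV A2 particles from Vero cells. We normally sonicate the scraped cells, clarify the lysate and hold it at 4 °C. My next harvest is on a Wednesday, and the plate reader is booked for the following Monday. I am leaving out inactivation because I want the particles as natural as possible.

Change both the harvest and the wait. Sonication can leave prefusion F scarce, and by Monday nearly all will have refolded irreversibly without any chemical treatment.

1. Sample from around 60 hours after infection, choosing the harvest with the highest AM22-to-motavizumab ratio, calibrated against stabilized prefusion protein.
2. Scrape and clarify cold, without sonication.
3. Run your comparison that day, or fix immediately for 12–24 hours at room temperature.
4. If fixing, test formaldehyde concentrations around 0.05% and take the middle of those preserving both signals. Too little allows decay, while too much abolishes binding.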